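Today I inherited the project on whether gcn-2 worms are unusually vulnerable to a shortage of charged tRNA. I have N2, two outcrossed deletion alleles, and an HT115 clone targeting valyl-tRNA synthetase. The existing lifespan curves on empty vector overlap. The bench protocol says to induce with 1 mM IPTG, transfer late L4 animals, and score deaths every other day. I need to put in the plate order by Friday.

What catches my eye is full induction against an enzyme that no worm can live without. GCN-2 probably cushions a partial shortage but cannot rescue a severe one. At 1 mM, all three strains might die together, and I would wrongly dismiss the gene.

So Friday's order will be for a pilot. I'll induce cultures at 0.1, 0.25 and 1 mM for three hours at equal density. I'll match the plate IPTG to each culture, since our standard plates could restore strong silencing.

I want the dose that takes roughly 15–20% off N2's mean lifespan. That target rests on little evidence, and clones differ, so I'll go lower if even 0.1 mM is harsh, or higher if the weak doses do nothing.

Then I'll run every strain from late L4 at two doses, each with equally induced empty vector. I'll compare treated strains by log-rank test and calculate each one's loss as 1 − (RNAi mean / vector mean). I also need spare worms for qRT-PCR, because unequal silencing could masquerade as sensitivity.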